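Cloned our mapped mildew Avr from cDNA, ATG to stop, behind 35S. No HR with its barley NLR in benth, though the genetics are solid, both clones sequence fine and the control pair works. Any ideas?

My best bet is the signal peptide. Cloning from ATG to stop keeps it, so the plant sends your Avr into the secretory pathway, away from the intracellular NLR. Mildew Avrs are normally assayed as the mature protein. Predict the cleavage site with SignalP and PrediSi, reclone from the next residue with a new ATG, and make both untagged and C-terminally tagged versions, since tags can interfere with recognition. Cutting a few residues too far can also abolish recognition, so if the predictors disagree or the signal peptide exceeds about 30 residues, add shorter deletions in the same vector. Try removing 20, 25 and 30 residues, and include any alternative predicted site.

Infiltrate these beside the full-length clone, starting with each strain at OD600 0.5 and also trying the Avr at 1.0. Include each partner alone and your control pair on the same leaf, and score from days two to five. Weak responses are easier to see under UV.

If that stays negative, the next suspect is poor accumulation of either partner. Blot tagged versions at 24 to 48 hours, expressed separately so that cell death cannot erase the signal. Small mildew effectors can be hard to detect, so use a 0.2 µm membrane. Adding p19 or fusing the Avr to YFP may raise levels. Keep the NLR's N terminus free, because tags there often block cell death signalling by coiled-coil receptors.

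While you reclone, check that your sequences match the alleles from the avirulent isolate and resistant barley line specifically, as a perfect match to a reference genome could still be the wrong allele.

If both proteins accumulate without HR, benth may lack a barley partner that the receptor needs. Transfect your Avr constructs, each with a luciferase reporter, into protoplasts from resistant and susceptible barley, adding the cloned NLR to a second susceptible sample. Signal loss with the cloned NLR confirms the pair and points to benth as the problem. Loss only in the resistant line suggests a different or additional gene at the resistance locus. If neither responds, revisit the other candidates in your Avr interval.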